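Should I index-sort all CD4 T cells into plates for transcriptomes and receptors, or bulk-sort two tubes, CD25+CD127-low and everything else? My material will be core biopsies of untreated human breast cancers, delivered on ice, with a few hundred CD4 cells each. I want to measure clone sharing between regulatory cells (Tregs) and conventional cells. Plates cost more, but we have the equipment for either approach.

Best answer: The tubes commit you irreversibly to identities inferred from markers characterised in another tissue. A marker only excludes the populations it was tested against, and elsewhere it may include new ones. The mouse driver Aldh1l1-CreERT2, famous for targeting brain astrocytes, also reaches Schwann cells in the tongue, so their contribution can be mistaken for that of other glia.

For you, the reputation at stake is that CD127 means conventional. Any Treg-like cells keeping it would vanish into your second tube. Their receptors would make the lineages look more closely related, and bulk data couldn't show which cells were responsible.

Choose the plates. In breast tumors, CD25+CD127+ cells can look like activated Tregs, and they feature in much of the clone sharing. The evidence covers few patients and doesn't demonstrate suppression, so confirm their profile in yours.

Use the recorded staining to define CD25-negative, CD25+CD127-low and CD25+CD127+ groups. FOXP3, CCR8, LAYN and CTLA4 should distinguish Treg-like double-positive cells from the CD25-negative group, though not necessarily from Tregs. Then calculate Morisita–Horn similarity for each of the three pairs, patient by patient.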